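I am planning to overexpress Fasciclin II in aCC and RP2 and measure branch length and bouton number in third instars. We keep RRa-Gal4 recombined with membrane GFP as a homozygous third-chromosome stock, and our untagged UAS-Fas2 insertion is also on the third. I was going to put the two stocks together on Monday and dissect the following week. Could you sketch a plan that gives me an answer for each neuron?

Allow several extra generations, because the RP2 half of your question needs larvae homozygous for the driver. Monday's cross supplies one driver-GFP chromosome, and in third instars you should expect that to label aCC alone, on muscle 1. With two, RP2 appears as well, on muscles 2, 9 and 10. An unchanged RP2 in the simple cross might just mean that it made little extra Fas2.

1. Set up Monday's cross anyway. Use it for aCC, with the driver crossed to wild type as its control.
2. Stain some offspring beside homozygous stock larvae for GFP and HRP. The evidence for the copy effect is qualitative and labs disagree, so see whether your stock shows it.
3. Collect virgin daughters from that cross, since recombination happens in females. Mate them to balancer males and establish lines from individual candidate recombinants.
4. Confirm that a line carries Gal4, GFP and UAS-Fas2, for example by PCR.
5. Cross that line to the homozygous driver stock. With a Tubby-marked balancer, the non-Tubby larvae have two drivers, two reporters and one UAS-Fas2. These are the animals to dissect.
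6. Rear two-copy controls without UAS-Fas2 alongside them. Muscles 9 and 10 cannot serve as untargeted internal controls in homozygotes.
7. Pilot the final genotype at your chosen age and temperature. Look for RP2 behind aCC in each nerve cord hemisegment, and note how often each muscle has a green terminal.
8. Verify raised Fas2 in each neuron separately, then measure only branches you can assign to it, as other neurons share these muscles.

Do not substitute a warmer incubator or antibody amplification for the second copy without testing it. Also, avoid claiming that RP2 was untouched in single-copy animals, since it can express early and may keep weak activity later.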